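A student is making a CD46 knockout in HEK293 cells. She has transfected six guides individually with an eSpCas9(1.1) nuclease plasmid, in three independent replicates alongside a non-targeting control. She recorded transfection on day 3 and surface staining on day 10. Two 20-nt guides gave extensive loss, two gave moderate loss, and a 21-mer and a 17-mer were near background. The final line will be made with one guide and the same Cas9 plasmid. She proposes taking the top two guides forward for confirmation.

**Question 1. When can a ranking like hers lead someone to discard useful guides?**

It can mislead when guides are tested with a high-specificity nuclease but will be used in pairs with its D10A nickase. The nuclease must cut with both HNH and RuvC, whereas the nickase uses only HNH, and a strong partner may also make up for a weak guide. The cause is unresolved and the evidence covers few targets, but poor nuclease guides, including extended and truncated ones, can work well in pairs. For that purpose, one screens pairs directly with the nickase and excludes nothing on nuclease activity or length alone.

**Question 2. Does that concern apply to her proposal?**

It does not, because she will make the line with one guide and the very nuclease she tested. Both domains must cut in the final experiment, just as in the screen, and there will be no partner guide. Her data measure the activity she needs, in the right cells and with the same delivery. She can set aside the 21-mer and the 17-mer because they performed poorly with her final editor.

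**Question 3. How should she finish the selection?**

She should proceed as she proposed, in the following order.

1. She scores each well as (CD46-negative fraction − non-targeting background) / transfected fraction, so that uneven delivery does not distort the comparison.
2. She averages the replicates and checks that the two leaders exceed the others by more than replicate variation.
3. She repeats those two with the same nuclease and sequences an amplicon around each cut site to confirm disruptive indels.
4. She chooses the stronger reproducible guide or, if they tie, the one with fewer predicted off-targets.
5. She isolates clones and verifies the knockout by genotyping and staining.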